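Does a preparation do only what it was chosen to do?

Crystallographers use a kinase to put phosphate on a peptide tethered to its binding protein. Sometimes the tether occupies the binding groove instead, lying backwards, probably because it has been phosphorylated too. A blurry map then invites them to model the wrong segment.

Chemists heat amino acid derivatives with base to connect them through a sulfamide. Pure starting materials can yield a mixture of stereoisomers, probably because protons come off and return at the stereocentres. All these isomers have the same mass.

In both cases, the conditions seem to reach a second vulnerable site.

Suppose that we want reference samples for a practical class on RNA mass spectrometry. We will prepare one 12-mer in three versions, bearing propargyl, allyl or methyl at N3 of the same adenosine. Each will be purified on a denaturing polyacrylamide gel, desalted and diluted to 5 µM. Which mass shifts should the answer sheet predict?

Again, a sensitive structure undergoes treatment before anyone identifies it, which can replace it with related forms.

| Treatment | Vulnerable site | Unplanned form |
|---|---|---|
| Kinase | Tether serine | Probable extra phosphate |
| Heat and base | Stereocentre | Another stereoisomer |
| Gel purification | N3-alkylated adenine | Probable opened ring |

An answer sheet based on simple addition would therefore mark correct measurements wrong. Unlike stereochemical scrambling, this change shows in the mass, although analogy cannot supply the values. The inferred route adds water and then removes a formyl group.

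For propargyl, predict +28.03 Da, with essentially nothing left at +38.02 or +56.03. This product still clicks. The others convert only partly, so allow +40.03, +58.04 and +30.05 for allyl, and +14.02, +32.03 and +4.03 for methyl. Before the class, measure each one crude and purified against the unmodified 12-mer.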